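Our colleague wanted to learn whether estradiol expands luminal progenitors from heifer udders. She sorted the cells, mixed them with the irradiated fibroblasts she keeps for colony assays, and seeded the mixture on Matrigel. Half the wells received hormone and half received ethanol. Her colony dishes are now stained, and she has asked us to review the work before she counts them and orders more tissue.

Her dishes will show what estradiol adds on top of fibroblast stimulation. That could badly understate its effect. With human cells, feeders themselves can raise progenitor frequency so much that a hormonal doubling looks like a marginal gain.

She should repeat the comparison with progenitors alone, at 50,000 per 50 µL gel, in phenol red-free conditions. After a week with pituitary extract, she should withdraw the extract and treat for a week with ethanol, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Every arm then enters the same colony assay on feeders. Colonies per epithelial cell plated should stay near the input value with ethanol, and fulvestrant should erase any estradiol gain.

Spare gels should be tested for PGR, GREB1, H19 and ESR1 after 24 hours of hormone, and possibly after seven days. PGR usually rises in human cultures, but unchanged PGR and TFF1 do not prove failure.

Dense human progenitors can persist unsupported, but labs report mixed outcomes and cattle may differ. She should confirm survival first and keep a density-matched feeder set for comparison.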